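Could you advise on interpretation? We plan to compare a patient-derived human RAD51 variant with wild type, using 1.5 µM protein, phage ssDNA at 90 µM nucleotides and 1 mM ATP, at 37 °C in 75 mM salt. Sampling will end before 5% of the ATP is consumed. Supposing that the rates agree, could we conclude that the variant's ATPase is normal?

Running out of substrate can make two enzymes look alike, but your 5% limit excludes that. I would look instead at the decision to drive complex formation very hard with no milder condition alongside. Many processes have a best setting, beyond which competing effects take back the gain. Heating surfactant vesicles to help a drug enter, for instance, leaves less drug inside, probably because heat drains the gradient that draws it in.

You are applying the pressure with DNA, at 60 nucleotides per protomer. This depresses the wild-type rate, while a variant's need not drop in proportion. Agreement could therefore lead you to clear a defective protein.

Human RAD51's ATPase passes through a maximum as ssDNA increases, and excess can conceal a nearly twofold difference. The reason is unknown, although the protein may spread into shorter filaments. Move your comparison to three nucleotides per protomer, which is 4.5 µM for you, and bracket it with 0, 1, 2, 4, 6, 10 and 30 for both proteins. A lower peak in the same place argues against weak binding, whereas a peak at more DNA suggests impaired binding or assembly. If the curves coincide, hold DNA at their optimum and vary ATP from 5 µM to 1 mM before calling the ATPase normal.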